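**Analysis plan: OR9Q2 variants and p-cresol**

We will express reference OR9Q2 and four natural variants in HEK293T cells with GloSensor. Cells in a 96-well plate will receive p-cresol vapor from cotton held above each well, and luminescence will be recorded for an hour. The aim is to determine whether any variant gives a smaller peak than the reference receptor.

All variant, reference and blank wells will contain 50 µL of medium during recording. We will not draw liquid off to speed vapor entry, because going down to 20 µL removes around two thirds of the peak and could make a normal variant appear impaired. At each time point, we will subtract the mean of the matching unstimulated wells. Each variant's corrected peak will then be divided by the reference peak. Wells with a recorded volume error will be excluded and rerun at 50 µL.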